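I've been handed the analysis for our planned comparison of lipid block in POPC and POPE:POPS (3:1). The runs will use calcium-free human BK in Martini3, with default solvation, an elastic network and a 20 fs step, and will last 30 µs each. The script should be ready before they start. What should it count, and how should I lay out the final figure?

One bar per membrane would assume that the runs arrive at the state named in the caption. But this model is braced against large changes, and a braced system can sit indefinitely in a precursor. A flat trace would look like convergence either way.

Given atomistic freedom, this channel usually constricts and sheds its pore water. Ours may never dry, and the bracing is a possible cause. My script would then count a couple of headgroup beads, find fewer in POPE:POPS, and present that as composition-dependent block when neither pore was blocked.

Analysis can't recover a missing state, so I must ask now for a water-excluded partner to each run. A dry pore can hold much more lipid and lose the membrane difference altogether. The partners need their cavity water removed and a repulsive sphere, about 1.1 nm in radius, applied to water alone, with matching weak backbone restraints throughout. I'll count water, headgroup beads, tail beads and distinct lipids in a cylinder of 1 nm radius, reaching 2 nm from the innermost filter residue toward the cytoplasm. The figure will have a wet panel and a dry panel, with the membranes compared inside each.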